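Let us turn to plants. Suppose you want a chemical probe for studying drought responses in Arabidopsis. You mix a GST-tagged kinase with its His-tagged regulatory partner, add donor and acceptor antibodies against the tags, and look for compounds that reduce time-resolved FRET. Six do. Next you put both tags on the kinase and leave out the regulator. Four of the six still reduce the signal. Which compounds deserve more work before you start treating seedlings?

For now, all six do. The kinase is still in that second well, so a true ligand could be acting on it, perhaps by changing how GST-linked dimers associate. That explanation remains a hypothesis, but discarding the four risks losing your binders.

So take away the kinase too. Titrate the compounds against His-GST, matching the dual-tagged protein's concentration, antibodies and buffer. Discard those that inhibit at comparable doses. Where His-GST stays flat, measure binding to GST-free kinase by thermophoresis, remembering that a compound which merely unfolds the kinase could also get this far.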